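Anyone testing a sanitizer on bacterial viruses would assume that each plaque, a clearing in a bacterial lawn, marks one survivor. But I read that polymeric biguanide can clump intact viruses. A whole clump makes one plaque, so the kill is overstated.

Microscopists have similar trouble counting spots of parkin, a protein recruited to damaged mitochondria. Some cells gather it into one or two large spots, which an inhibitor shrinks without removing. Neither tally knows how much each object holds.

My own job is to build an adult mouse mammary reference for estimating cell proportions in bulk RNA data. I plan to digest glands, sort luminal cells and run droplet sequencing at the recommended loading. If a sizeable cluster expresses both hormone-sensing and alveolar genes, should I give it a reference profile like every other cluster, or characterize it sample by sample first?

I would be trusting each barcode to hold one cell, and anything that travels joined gets counted once with its contents pooled. The barcode is my plaque, and two neighbors sharing tight junctions are my clump. Mine would also have a blended identity, putting a fictitious cell type into every bulk estimate.

So I'll characterize first. Surviving attachments probably explain why estimated doublet rates can reach roughly 30% even after sorting, and the loading-based rate covers only chance encounters. In each sample I'll average the two parents' mean normalized profiles, then see whether the mixed cluster correlates with that blend at 0.99 or above, better than with either parent. If it also has higher UMI and gene counts, no markers of its own and concentrated DoubletFinder calls, I'll exclude it as putative doublets.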